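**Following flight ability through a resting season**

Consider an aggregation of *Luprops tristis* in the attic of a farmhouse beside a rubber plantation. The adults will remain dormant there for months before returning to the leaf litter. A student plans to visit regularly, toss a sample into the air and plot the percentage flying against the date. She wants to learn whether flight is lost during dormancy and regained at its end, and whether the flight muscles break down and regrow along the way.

The choice of test will largely determine her curve. Fully dormant adults of this species do not fly when tossed, yet they fly en masse from a wet tile. A toss series would therefore show an apparent loss of flight in a population that retains it, and would invite a false story of muscle breakdown. Lamps and food do not help, because the beetles ignore both at this stage.

The appropriate procedure is as follows.

1. Lay an earthen tile in a plastic tray, leaving a gap on every side.
2. Add water to cover half the tile, so that its exposed surface is surrounded by water.
3. Collect 20 beetles at random, set them on that surface and leave them to stay or go.
4. Determine the observation period in a pilot. No standard period exists, so time the takeoffs and fix a limit comfortably longer than the slowest.
5. Give both the number that fly and the number tested. Describe the others as showing no flight, because even this test may miss capable individuals.
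6. Repeat each month, continuing until after arousal.

The beetles probably leave to escape the wetness, and they are known to shelter from it before dormancy. Its role on the tile has not been established, however, and a toss may simply be too short for a torpid or death-feigning beetle to rouse. The procedure is the same under either explanation.

The finding comes from one site and from a dormancy intermediate between quiescence and true diapause. Extending it to another species calls for a matched comparison of tossing, a wet tile and a dry tile.

For the farmhouse population, the student should build her curve from tile counts. In any month without takeoffs, she should verify the setup with active beetles and dissect dormant ones before writing that the muscles have degenerated.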